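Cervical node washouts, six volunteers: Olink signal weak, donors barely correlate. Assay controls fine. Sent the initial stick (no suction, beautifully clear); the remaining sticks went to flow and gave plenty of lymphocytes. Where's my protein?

My best bet is that most of it went down the drain with your flow supernatants. Without suction, the first pass can give less protein and much more variable profiles than the second, and a beautifully clear washout may be mostly buffer. The lymphocytes show that the later passes sampled node, but say nothing about the first.

Next is dilution, since even a good pass yields only microliters, diluted roughly a hundredfold in a milliliter of rinse. Adsorption to the tube comes third, and worsens in dilute samples. Olink's controls would pass in all three cases, and values near background would explain the poor correlation.

Check how many proteins exceed the detection limit per donor, then run a micro BCA on leftovers alongside a buffer blank and any serum-free supernatant from the later passes. Allowing for rinse volume, a much weaker first pass points to sampling, while low protein throughout suggests dilution or adsorption.

Next time, flush each pass into its own low-bind tube with 100 to 200 µL of cold PBS, keeping further rinses separate because they dilute the signal. Spin at 400 g for 5 minutes, give flow the pooled pellets, and clarify and freeze the supernatants separately. Send the first flush of the second pass, even if it looks red. Take paired plasma, and check blood carryover by filling an identical needle with finger-prick blood and processing it the same way.

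The size of the second pass's advantage is uncertain, so compare both first flushes in two or three donors before committing, trying gentle suction if yield stays poor. If cell-rich washouts still read weakly, move your priority targets to an ultrasensitive assay such as Simoa.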